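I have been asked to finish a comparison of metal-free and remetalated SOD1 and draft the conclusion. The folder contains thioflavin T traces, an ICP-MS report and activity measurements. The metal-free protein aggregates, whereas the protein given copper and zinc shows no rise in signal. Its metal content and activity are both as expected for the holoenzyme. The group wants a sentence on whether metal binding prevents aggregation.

A quick "metal binding abolishes aggregation" would assign to the metals everything that happened during remetalation. Added copper can irreversibly oxidize free cysteines, and the protein can still pass ICP-MS and activity tests. It can then stay unaggregated even where cell-metalated SOD1 aggregates. I could be presenting partial protection as complete.

My priority is therefore to get some protein that was never stripped, purifying more if necessary. I will measure its metals, since cells often leave copper sites partly empty.

Then I will count thiols in that sample and the two existing ones. The reaction contains 0.5 mg/ml protein, 3 mM freshly dissolved 5 kDa maleimide-PEG and 1% SDS at pH 7, and it runs for three hours at 37 °C. Every attached PEG moves the chain higher on SDS-PAGE. Buried cysteines may not react fully, so the never-stripped lane sets my expectation. A variant lacking free cysteines will be my negative control.

If the remetalated sample labels poorly, I will request intact masses and look for an extra 32 or 48 Da. I will also reduce an aliquot, remove the reductant and label again to learn whether the loss is permanent.

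Next I will challenge remetalated and never-stripped protein together at pH 3 in 1 M guanidine, shaking at 37 °C with a Teflon bead. Lags of roughly 10 to 35 hours are normal, so I will allow several days. I will also strip some remetalated protein and see whether it aggregates again.

With intact thiols and reversible inhibition, I can credit binding. With anything else, I will compare never-stripped against metal-free protein and state the occupancy. I could not declare oxidation the cause, because copper content may differ too.

Today's draft will say that the remetalated preparation showed no thioflavin T increase over the period tested, and that we have not separated metal binding from modification during preparation.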